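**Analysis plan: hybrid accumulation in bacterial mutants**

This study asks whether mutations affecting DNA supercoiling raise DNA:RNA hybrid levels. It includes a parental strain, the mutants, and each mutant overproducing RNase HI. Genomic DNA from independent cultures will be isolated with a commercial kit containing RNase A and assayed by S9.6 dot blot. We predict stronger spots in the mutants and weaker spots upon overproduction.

**Primary outcome.** We will compare strains on the RNase H-sensitive signal remaining after RNase III treatment. Raw intensity is unsuitable because double-stranded RNA can escape RNase A and bind S9.6. It can also be most abundant in mutants and decline with RNase HI overproduction, reproducing our entire prediction.

**Processing.** Extractions will be identical, with RNase A halved to limit hybrid loss. Every sample will supply paired 300 ng aliquots in RNase III buffer. Both will receive 2 units of RNase III, and one will also receive RNase H. Following three hours at 37°C, phenol/chloroform extraction and ethanol precipitation, half of each will go onto a shared membrane.

**Calculation.** Each sample's double-digest intensity will be subtracted from its RNase III-only intensity. No parental background will be applied, since contamination varies by strain.

**Acceptance and interpretation.** Pairs with appreciable signal after both enzymes will be repeated with more enzyme. Rescue will count as support only in corrected values. Estimates will be semiquantitative and will cover only hybrids that withstand extraction.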